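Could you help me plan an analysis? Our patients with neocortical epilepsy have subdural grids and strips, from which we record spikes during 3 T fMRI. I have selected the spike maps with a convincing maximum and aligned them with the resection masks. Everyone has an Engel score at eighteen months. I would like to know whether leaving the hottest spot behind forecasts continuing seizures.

Intracranial contacts suppress nearby BOLD signal, so the crucial activation may rank second. Predict failure only when no significant cluster was resected, since removing a lesser one often accompanies success. Compare those maps with maps whose peak was resected, using Fisher's exact test on Engel I–II versus III–IV. Report maps with a spared peak but some activation removed as indeterminate, because merging them in can make over a third of failure predictions wrong. Evidence is sparse and centres disagree, so check by pooling your own grid data as a sensitivity analysis.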